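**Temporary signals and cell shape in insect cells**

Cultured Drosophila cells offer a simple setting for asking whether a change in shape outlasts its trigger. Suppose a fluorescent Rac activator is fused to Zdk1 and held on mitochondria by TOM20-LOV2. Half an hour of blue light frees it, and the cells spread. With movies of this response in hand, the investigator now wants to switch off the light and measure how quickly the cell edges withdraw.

The investigator must first establish that darkness removes the activator. LOV2 resets within tens of seconds, but rebinding also needs mobile cargo and accessible anchors. The plain TOM20-LOV2 anchor tends to aggregate, and it can release a protein efficiently yet retrieve it poorly. A cell that stays spread may simply still be stimulated.

This behavior is known from GEF-H1 in one human cell line. Other cargoes and brief pulses can reverse quickly, so an insect experiment needs its own check.

1. **Pilot the intended exposure.** Start with about 3 µW near 427 nm for 30 minutes, dim in three steps over 10 minutes, and allow 33 minutes of darkness. Calibrate power against the release obtained.

2. **Follow the cargo.** Record the minimum epifluorescence intensity in an area lacking dense mitochondria and the nucleus, and correct for bleaching. TIRF intensities may be too variable to combine across experiments.

3. **Score every cell.** Calculate R = (F_lit − F_end)/(F_lit − F_base), using signals at full release, after darkness and before illumination. Values near 1 indicate recovery, and values near 0 indicate none. Verify that mitochondria regain fluorescence, and search for aggregates. Let both rate and plateau vary in any decay fit.

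4. **Decide on the anchor.** Keep the plain version if recapture is complete. Otherwise, insert moxBFP with flanking coiled-coil linkers between TOM20 and LOV2, and repeat the pilot. Photograph this tag last, because its excitation also switches LOV2.

5. **Allow for failures.** With GEF-H1 and long exposures, even the improved anchor leaves roughly half of cells unrecovered. Plan to record at least double the number required.

6. **Time edge withdrawal only where cargo was recaptured.** State how many cells were set aside.

The last step protects the conclusion most. Averaging cells that retrieved the activator with cells that did not yields a smooth, partial retraction that may describe none of them, and it invites a false claim of shape memory.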